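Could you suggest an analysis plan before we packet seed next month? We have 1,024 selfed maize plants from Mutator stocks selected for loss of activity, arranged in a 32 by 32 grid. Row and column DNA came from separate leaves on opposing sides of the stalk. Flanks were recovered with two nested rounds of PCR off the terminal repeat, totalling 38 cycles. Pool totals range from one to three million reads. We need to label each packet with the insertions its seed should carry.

Base the labels on detection in both leaf samples. After 38 cycles, counts mostly reflect how well each junction amplifies and aligns. Requiring both junctions or heterozygote-like depth would strip real alleles from your packets. A poorly recovered junction is usually poor in both its pools, so it can still be matched.

1. Verify the transposon bases after the primer, and map the adjoining flank.
2. Subtract eight from reverse-read start positions and total the two ends. One end is enough.
3. Rescale each count by the average pool total divided by its pool's total.
4. Choose a low cutoff from stray counts in unrelated pools.
5. Assign a site to a packet when exactly one row and one column clear it. Tolerate unequal counts, even tenfold.
6. Leave off single-axis sites as likely somatic, list ubiquitous ones as ancestral, and genotype to resolve those in several rows and columns.

Your row and column counts should correlate. Because this evidence only implies transmission, sow some packets and test the seedlings, deliberately including low-count and single-junction alleles.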